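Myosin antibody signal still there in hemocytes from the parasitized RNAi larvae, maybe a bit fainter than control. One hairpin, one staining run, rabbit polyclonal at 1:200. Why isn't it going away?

Most likely the knockdown is partial, since myosin is abundant and long-lived, though one run cannot establish that.

1. Protein may be persisting. Raise larvae at 29 degrees, add UAS-Dcr-2 or use an earlier driver, and try a second hairpin.
2. Your driver may miss some cells. Hml-Gal4, for example, is off in the lamellocytes that parasitism induces. If those are your target, try Tep4-Gal4, which starts in progenitors and stays on in lamellocytes. Expect plasmatocytes to keep their signal with it. Include UAS-GFP and compare green cells with their neighbours.
3. The polyclonal may be giving background. Try 1:500 and 1:1000 with 5% serum blocking, plus a secondary-only well.

Next time, stain RNAi and control cells together, image at identical settings, and measure intensity by cell type. Loss only in green cells points to driver coverage. If it stays ambiguous, run a hemocyte western, where a weaker myosin band despite persistent staining suggests background.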